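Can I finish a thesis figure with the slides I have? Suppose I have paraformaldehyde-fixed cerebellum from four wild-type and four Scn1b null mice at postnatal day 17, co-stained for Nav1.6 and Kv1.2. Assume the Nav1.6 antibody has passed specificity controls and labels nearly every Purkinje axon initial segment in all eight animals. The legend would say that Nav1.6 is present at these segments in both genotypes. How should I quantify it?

Yes, those slides will do, and an ordinary blinded count is the right analysis.

Extra staining is called for when mutants seem to have fewer positive segments. A deficit of that kind in paraformaldehyde tissue can disappear with a different protocol, so you would compare fixatives and antibodies before calling it channel loss. In your case, a specific stain already labels nearly every segment in both genotypes. There is no sizeable pool of negatives for a more sensitive protocol to recover, and more mice would add little to a claim of presence.

Here is how I would make the figure.

1. Have someone code the slides, and sample matching cerebellar regions in each mouse with the same microscope settings.

2. Select segments with the Nav1.6 channel hidden. At this age, Kv1.2 marks the basket cell pinceau surrounding the Purkinje initial segment. Check that all the animals have pinceaux, then use them to choose what you score. Selecting by Nav1.6 itself would make every segment positive by definition.

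3. Set one rule for calling a segment positive relative to nearby background, and apply it to every enclosed segment in your fields.

4. For each mouse, divide the number of positive segments by the number examined. Decode the slides and plot four points per genotype, since the animal is your replicate.

5. Show representative images with identical display settings, and describe the fixative, antibody and specificity controls in your methods.

Keep the legend as narrow as you have it. Two segments can both be positive while holding different amounts of channel, and Scn1b null Purkinje cells have smaller transient and resurgent sodium currents despite a normal positive fraction. Your sentence claims neither equal amounts nor normal function.

Count the existing slides and report that Nav1.6 is present at nearly all Purkinje initial segments in both genotypes.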